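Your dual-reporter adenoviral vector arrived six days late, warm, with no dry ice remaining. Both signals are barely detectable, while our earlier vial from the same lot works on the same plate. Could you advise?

The vial has most likely lost infectivity in transit and should be replaced. Your working vial from the same lot makes the cells, detection settings and vector design unlikely causes. Both warming and acidification by carbon dioxide from dry ice can inactivate adenovirus.

1. Send the order and lot numbers, tracking record, any packaging photographs and your same-plate comparison with a request for a free replacement. Do this today, as shipping claims often have deadlines.
2. Ask for the same lot, dispatched early in the week with extra dry ice, a temperature logger and a gas-tight pouch.
3. Label the affected vial and hold it at −80 °C in case it needs returning. Don't compensate with a higher dose, because inactive particles can still affect cells.

Your comparison should be enough evidence. If a figure is needed, run tenfold dilutions of both vials and count positive cells at 48 hours.

Meanwhile, use the earlier vial for priority experiments, dividing it into single-use aliquots at the next thaw. When the replacement arrives, leave it at −80 °C, out of its shipping bag, for a few days so that any trapped carbon dioxide disperses before thawing.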